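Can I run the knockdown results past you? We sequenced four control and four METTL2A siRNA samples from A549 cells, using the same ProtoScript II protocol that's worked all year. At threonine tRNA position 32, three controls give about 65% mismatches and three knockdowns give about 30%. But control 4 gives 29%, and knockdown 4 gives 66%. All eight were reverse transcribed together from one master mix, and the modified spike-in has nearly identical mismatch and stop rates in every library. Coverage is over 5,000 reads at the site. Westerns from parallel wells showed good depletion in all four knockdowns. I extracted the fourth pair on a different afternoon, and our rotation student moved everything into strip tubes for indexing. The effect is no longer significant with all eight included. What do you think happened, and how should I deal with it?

Control 4 and knockdown 4 were very probably swapped, either at extraction or in the strip tubes. Each matches the opposite group, which neither a failed knockdown nor an extraction day effect would explain, and the spike-in argues against an RT problem.

Confirm their identities independently of position 32:

- Check the sample sheet, index assignments and tube labels first, as the error may be clerical.
- Run METTL2A RT-qPCR on the remaining RNA from all eight. If control 4 is depleted and knockdown 4 isn't, the RNA tubes were already switched. Westerns from parallel wells can't tell you that.
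- If the RNA is correctly labeled, remake those two libraries. Values that return to their expected groups place the swap in library preparation.

With that evidence, relabel or use the new libraries, and document the correction. Don't relabel or drop the pair on the mismatch values alone. If you can't establish identity, report all eight as labeled alongside the analysis without pair 4, explain why, and run two or three fresh pairs. The drop from 65% to 30% in the other three is already persuasive.

I wouldn't assume it was the student, since either step could have done it. Next time, mark one end of each strip and save an RNA aliquot for identity checks.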